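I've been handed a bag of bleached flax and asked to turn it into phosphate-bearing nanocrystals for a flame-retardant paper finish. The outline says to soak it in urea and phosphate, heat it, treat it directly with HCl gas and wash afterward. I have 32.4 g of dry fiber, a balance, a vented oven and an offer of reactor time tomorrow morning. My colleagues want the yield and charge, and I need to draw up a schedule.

Tomorrow is too soon. The flax might look dry and white by then, but it would probably still hold most of its urea. Unwashed cellulose in that state blackens almost instantly in HCl gas, even without heating, and I could never wash the damage out. My schedule has to follow the weight loss.

First, I'll mix anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water at 1:0.5:0.5:4.7 by moles. For my fiber, that means 9.8 g of acid, 12.0 g of salt and 56.5 g of urea. Excluding all water, including hydrate water, I have 110.7 g of solids.

Next comes the decisive part. I'll reserve 72 hours at 105 °C and plot sample mass divided by 110.7 g several times daily. Water goes first, urea gives a linear decline, and labile products keep decomposing afterward. I'll stop only when that last stretch is nearly level, a little above 1 − 56.5/110.7 = 0.49. Slight surface browning won't worry me, but I won't leave it indefinitely, because ammonia loss acidifies it. A hotter oven would save time while degrading more cellulose.

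After blending, I'll let it pick up about 6% moisture from the air and expose a small portion. This matters because the timings come from one cotton recipe and the residue threshold is unknown. If it turns black, the rest goes back in the oven.

Once it passes, I'll hydrolyze for four hours at about 1.1 bar HCl. Phosphate consumes acid, so I'll allow for retention of 0.17–0.30 g per gram of cellulose.

Finally, I'll flush out the gas, suspend the solid, neutralize to pH 6.5 and displace ammonium with 1 M HCl for titration. I'll wash to below 50 µS/cm, microfluidize and dry an aliquot for yield. High charge blurs titration endpoints, so I'll cross-check against elemental phosphorus.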